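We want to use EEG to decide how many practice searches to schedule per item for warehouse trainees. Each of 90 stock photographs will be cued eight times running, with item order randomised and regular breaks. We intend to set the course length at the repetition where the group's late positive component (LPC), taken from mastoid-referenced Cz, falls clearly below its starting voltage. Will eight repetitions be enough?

Tiredness over the session should matter little, since you have breaks and every repetition number recurs throughout it.

Consider instead that your stopping rule only recognises movement in one direction. If the signal starts negative and weakens towards zero, a rule waiting for a fall may never trigger, however long you continue.

An LPC does fall with repeated simple shapes. Photographs like yours can produce a frontocentral negative slow wave, so voltage increases as the response wanes. The explanation is unknown and the evidence narrow, but you risk deciding that trainees are increasingly burdened and prescribing needless practice.

You can't judge eight repetitions until the component is identified. In a pilot, combine all presentations, check polarity at Fz, Cz and Pz, and map 475–700 ms. If you see a prolonged frontocentral negativity, look for where its signed mean at Cz stops rising. Track the N2 (200–250 ms) and N400 (350–450 ms) separately, because the late change may simply continue an earlier familiarity effect. Accept eight only if search speed and accuracy have also levelled off by then.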